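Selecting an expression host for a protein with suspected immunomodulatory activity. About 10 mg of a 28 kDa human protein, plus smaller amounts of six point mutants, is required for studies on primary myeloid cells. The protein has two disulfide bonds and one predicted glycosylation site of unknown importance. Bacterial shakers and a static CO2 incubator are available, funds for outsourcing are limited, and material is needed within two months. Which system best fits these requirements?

Transient secretion from adherent HEK293T cells fits best. It works in a static incubator, supports disulfides and glycosylation, and avoids bacterial contaminants that mimic immunomodulation.

1. Clone all seven constructs with a signal peptide and His tag, and test expression in six-well plates by week three.
2. Scale up with PEI in multilayer flasks. At 5 to 10 mg/l, allow two to three litres for wild type, including losses, and a few flasks per mutant.
3. Purify by medium-compatible nickel resin and size exclusion, test endotoxin, and prepare a mock-transfected control.

If the pilot yields below about 3 mg/l, borrow a CO2 shaker for Expi293 or outsource only the wild type. Reserve ClearColi as a fallback if a glycosylation-site mutant retains activity, since it may require refolding. Its contaminants can stimulate myeloid cells even without TLR4 activity, so use polymyxin B resin to reduce them, and check what remains on THP-1 NF-κB reporters with added TLR4, MD2 and CD14.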